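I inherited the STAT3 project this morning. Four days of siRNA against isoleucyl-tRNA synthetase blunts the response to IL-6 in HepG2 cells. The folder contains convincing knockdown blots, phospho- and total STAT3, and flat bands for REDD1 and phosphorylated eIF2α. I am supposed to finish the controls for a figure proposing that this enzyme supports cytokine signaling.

Measure protein synthesis on day four: that is my first job. Those flat bands aren't rates, and they could look the same with only a third of translation left. I'll pulse with [³⁵S]methionine/cysteine, normalize acid-precipitable counts to cell number, subtract the cycloheximide background, and divide by the similarly corrected non-targeting value.

If incorporation is down, I'll impose an equal deficit with cycloheximide for all four days, changing drug and medium daily, and repeat with lactimidomycin. A brief dose would miss days of adaptation. Should the inhibitors also blunt STAT3's fractional phosphorylation, slow translation could account for our figure.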